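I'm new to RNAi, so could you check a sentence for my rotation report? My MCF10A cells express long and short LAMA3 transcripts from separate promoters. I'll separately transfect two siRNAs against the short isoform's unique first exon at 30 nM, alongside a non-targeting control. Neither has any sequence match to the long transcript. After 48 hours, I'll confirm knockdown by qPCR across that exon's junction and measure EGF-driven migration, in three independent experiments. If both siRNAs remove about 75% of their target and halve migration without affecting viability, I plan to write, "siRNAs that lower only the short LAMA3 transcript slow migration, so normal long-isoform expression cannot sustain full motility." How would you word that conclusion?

Each siRNA enters the cytoplasm, loads into Argonaute and cleaves mature transcripts carrying the short isoform's first exon. Human cells lack the amplification machinery that would spread silencing into shared downstream exons, so the mature long transcript should escape direct attack. Off-target effects are possible at 30 nM, but two independent sequences giving the same phenotype make them an unlikely explanation, and unchanged viability argues against simple toxicity.

During the following 48 hours, however, the long transcript could change by other routes. The short isoform's first exon lies within an intron of the long precursor, although intronic sequences are usually poor siRNA targets. More plausibly, cells depositing less laminin may alter their adhesion signalling, and with it transcription from either LAMA3 promoter. Both siRNAs would share such an effect, so their agreement cannot exclude it.

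At harvest, both isoforms are extracted and copied into cDNA, but the planned primers count only the short one. The long transcript could have halved or doubled without changing that readout. Yet "only" and "normal long-isoform expression" both assert that it stayed level. The missing measurement needs just one more primer pair. Even then, the result will describe mRNA, and it will not show that the isoforms have different functions, since the cells may simply have less total laminin alpha-3.

Add a long-isoform-specific qPCR on the same cDNA, because a change is a real, though unproven, risk. Then write, inserting the measured value: "Two independent siRNAs reduced short LAMA3 mRNA by about 75% and halved EGF-driven migration without affecting viability, while long-isoform mRNA was X% of control, supporting a requirement for normal short-isoform expression in full MCF10A motility." Given those results, that wording can be used with confidence.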